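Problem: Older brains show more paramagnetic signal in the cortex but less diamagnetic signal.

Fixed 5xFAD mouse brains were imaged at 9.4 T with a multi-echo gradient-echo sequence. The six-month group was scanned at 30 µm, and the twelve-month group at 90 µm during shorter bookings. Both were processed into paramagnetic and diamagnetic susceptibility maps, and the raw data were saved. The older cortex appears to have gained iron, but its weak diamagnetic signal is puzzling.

Possible cause: Voxel size alone can produce this pattern. In fixed amyloid-bearing mouse cortex, DECOMPOSE-QSM gives higher mean paramagnetic susceptibility (PCS) and lower diamagnetic magnitude (|DCS|) at 90 µm than at 30 µm. The components do not simply cancel and shrink together. Small, mainly diamagnetic plaques are probably diluted and their fields poorly sampled.

Remedy: Denoise the six-month complex data, then retain the central third of k-space along each axis without changing the field of view. Repeat phase unwrapping, background removal, per-echo inversion and decomposition on these 90 µm data. Give both groups the same echo range and physical kernel sizes. Do not average finished maps, because that misses the bias introduced during reconstruction. Compare ages only at 90 µm, in matched cortex free of vessels and artifacts.

Verification: Reconstruct the younger brains at 45 and 60 µm too. Plot net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) against voxel size to measure your own shift, since the evidence is too narrow for a universal correction. Check any remaining age difference with ferritin and amyloid staining.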